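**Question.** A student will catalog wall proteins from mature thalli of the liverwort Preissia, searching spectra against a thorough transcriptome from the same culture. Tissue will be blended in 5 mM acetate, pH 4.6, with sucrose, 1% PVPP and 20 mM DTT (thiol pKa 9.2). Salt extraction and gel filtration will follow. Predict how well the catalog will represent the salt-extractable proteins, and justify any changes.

**Model answer.** Poor database coverage is the familiar obstacle with an uncommon species, but the matched transcriptome largely removes it.

More significant is the gap between the buffer's pH and the pKa of a protective ingredient. When only the deprotonated form of a compound reacts, each pH unit further below its pKa cuts that form roughly tenfold. A generous concentration can then offer little defense against reactions unleashed by homogenization.

For DTT, the reactive fraction is 1/(1 + 10^(9.2 − 4.6)), or about 1 in 40,000. Phenolics may consequently oxidize and attach to proteins, leaving real wall components out of the catalog. The calculation cannot show that this will happen, since some plants extract cleanly in acid. However, mature thalli of the related Marchantia darken severely despite DTT, probably through a combination of weak reduction, wall-retained phenolics and abundant oxidizing enzymes. A dark extract and an incomplete list are thus reasonable suspicions for Preissia.

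The student should pilot the oldest thalli with and without 10 mM TCEP, an acid-compatible reductant, keeping 20 mM DTT and PVPP in both buffers. TCEP must be present before blending, because gel filtration does not remove the dark products in Marchantia. Its hydrochloride acidifies weak acetate, so the pH needs readjusting to 4.6. The supporting evidence comes from one species, with no measured gain in identifications. A paler pilot extract with sharp, reproducible gel bands would justify using TCEP throughout.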